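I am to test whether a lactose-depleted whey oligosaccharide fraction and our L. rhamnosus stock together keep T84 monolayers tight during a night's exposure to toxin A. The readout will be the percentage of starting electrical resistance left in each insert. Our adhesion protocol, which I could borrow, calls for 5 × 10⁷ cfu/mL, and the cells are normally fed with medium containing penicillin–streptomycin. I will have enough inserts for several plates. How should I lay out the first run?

The tempting thing is to copy the adhesion dose, but it sits above 10⁷ cfu/mL, where this pair no longer protects overnight. A flat result would tell me almost nothing about the fraction. The best starting density is 10⁵, with a good deal of protection left a tenfold step to either side. Why heavier inocula fail is unexplained, but I can plan around it regardless.

Most of my inserts should therefore go on a dilution series. I will run 10⁴, 10⁵, 10⁶, 10⁷ and 10⁸ cfu/mL, plus the borrowed dose, each with and without the fraction at 5 mg/mL. The combination has to be in the series from the start. Bacteria on their own give weak protection that peaks about a hundredfold higher, so they would steer me wrong.

Next comes the medium. Our antibiotics would wipe out the effect, so they must come out. The bacteria also have to sit on the monolayer itself, with no insert membrane in between.

After baseline readings, I will allow 2 hours of pretreatment and about 20 hours with toxin, at a level that leaves unprotected cells with 20% of their starting resistance. For comparison I need toxin alone, toxin with the fraction alone, and toxin with 20% MRS broth, which should protect. That means broth arriving with my bacteria might protect as well. I will check a matching amount and try washed bacteria if it does.

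In the morning I will judge by resistance under toxin. I won't mark wells down for acidity, because a pH near 5 is normal in protective cultures. Nor will I trust a dose because it looks harmless without toxin, as very heavy loads seem to pass that test, though the evidence is slight.

If only the broth reference protects, I will revisit the fraction's concentration or the pairing. Otherwise I will keep the borrowed dose only if it matches the best, and will confirm and use any lower one that beats it.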